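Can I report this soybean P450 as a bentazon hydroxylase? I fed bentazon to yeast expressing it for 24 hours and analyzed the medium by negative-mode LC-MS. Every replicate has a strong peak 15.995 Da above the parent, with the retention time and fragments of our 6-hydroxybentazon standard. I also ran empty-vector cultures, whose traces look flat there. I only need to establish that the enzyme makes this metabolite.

Integrate the same retention window in the P450 and empty-vector cultures, and confirm that the standard-matched peak clearly exceeds background in each replicate. If it does, you can report bentazon 6-hydroxylation.

Day-long yeast feeding can mislead when hydroxylation creates a primary alcohol, as at the aryl methyl group of pinoxaden. That alcohol can pass through an aldehyde to a carboxylic acid and leave nothing at +15.995 Da. Your product, however, is 6-hydroxybentazon, which is a phenol. It cannot follow that route, so the ordinary reading of your peak is right and there is no corresponding acid to chase.

Show the extracted ion chromatograms for the enzyme, control and standard, together with the matching fragment spectra. State the strain, dose and incubation time. A microsomal retest matters before declaring an enzyme inactive, but your positive result stands without one. Just describe it as turnover in whole cells, because a specific activity would require microsomes with quantified P450.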